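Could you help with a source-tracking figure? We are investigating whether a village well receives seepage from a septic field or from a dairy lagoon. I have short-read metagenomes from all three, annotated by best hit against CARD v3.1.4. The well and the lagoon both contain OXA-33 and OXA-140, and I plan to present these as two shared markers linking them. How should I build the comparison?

Settle the markers' identity before comparing sites, because you probably have one shared gene. Both entries are partial copies of OXA-4 in that release, so they aren't independent evidence. Align them against the full OXA-1 family and merge them under the complete allele that contains them, without substituting the better-known OXA-1. Then assemble each site separately and check the complete gene's distinguishing bases against mapped reads. If both sites support OXA-4, plot one shared marker and note the original labels. That marker alone cannot establish the source.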